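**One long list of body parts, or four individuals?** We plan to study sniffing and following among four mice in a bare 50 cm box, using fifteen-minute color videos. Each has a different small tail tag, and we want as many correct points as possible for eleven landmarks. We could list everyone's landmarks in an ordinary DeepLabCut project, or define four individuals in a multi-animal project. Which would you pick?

**Best answer:** The choice turns on how much of your data will come from animals that are touching. When a pipeline finds parts and only later decides whose they are, contact tends to produce missing points and switched identities. The sorting stage is probably responsible, as neighboring bodies offer competing matches.

In a sniff, one mouse's nose sits right against another's face or tail base. Multi-animal mode is liable to lose just those points, making your mice seem to investigate each other less than they do. Even several times as much labeling is unlikely to rescue it.

I'd take the long list. Small tail tags are enough for a single-animal project to learn who is who, and with a fixed group in full view it can return more correct keypoints during contact. Expect little advantage while the mice are apart.

Create the project with `multianimal=False` and 44 parts, one for each pairing of tag and landmark, such as `yellow_nose`. Keep skeleton links within mice. Label all four in each frame, with lots of close encounters, and grow the set by roughly 200 frames at a time until held-out performance flattens. Score that performance against every hand-labeled point, so that omissions count as failures. Finally, screen for leaps in position and implausible body lengths, because this setup can misplace more points.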